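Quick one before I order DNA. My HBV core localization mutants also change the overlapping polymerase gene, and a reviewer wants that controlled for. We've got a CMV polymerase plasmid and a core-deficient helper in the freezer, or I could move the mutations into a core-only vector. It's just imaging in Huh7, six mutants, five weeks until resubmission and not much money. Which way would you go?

I'd move the mutations into a core-only vector. With no polymerase being made, any localization difference that persists can't be due to altered polymerase, which answers the reviewer directly. It also means one plasmid per well, and you only need imaging.

Order the six mutant coding sequences as synthetic fragments, or, more cheaply, PCR them from your existing plasmids into a CMV vector you already have. Make wild type the same way. Start at the core ATG and end at its stop codon, leaving out precore and the upstream packaging signal, and keep it untagged because tags can affect assembly and localization. The insert still contains the start of the polymerase frame, but that could only encode a short fragment.

Five weeks is enough if you schedule it like this:

- Use the first two weeks for cloning and sequencing, piloting wild type at a few doses and times as soon as it's ready.
- Run three independent transfections in weeks three and four, with about 0.5 to 1 µg DNA per well of a 12-well plate and your original fixation time. Include the original wild type and strongest mutant as a bridge to the existing data.
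- Keep week five for analysis and writing. Measure nuclear to cytoplasmic ratios blind in at least 50 cells per construct per repeat, comparing cells of similar brightness because CMV can drive high expression.

The freezer plasmids answer slightly different questions. Adding CMV polymerase to your current constructs needs no cloning, so it's the fallback if you have no clones by the end of week two. However, the mutant polymerase remains, and you can't assume every cell received both plasmids. Extra polymerase also tends to hold core in the cytoplasm, so start below one-fifth of the core plasmid's mass. That's only a rough limit, so run wells without it alongside. The core-deficient helper is better paired with the new core-only constructs, if the reviewer specifically wants localization in a replication context with wild type polymerase, though it too may reduce nuclear signal.

Wild type core can be quite nuclear on its own, especially early or at low expression, so judge each mutant against wild type in the same vector at the same dose and time. If a phenotype disappears, that's the mutant to retest with the helper.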